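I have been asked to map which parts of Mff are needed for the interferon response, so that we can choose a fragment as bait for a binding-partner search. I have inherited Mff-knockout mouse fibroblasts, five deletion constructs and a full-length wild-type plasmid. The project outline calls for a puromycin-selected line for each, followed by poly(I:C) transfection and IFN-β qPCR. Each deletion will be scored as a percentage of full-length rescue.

Every score depends on the full-length construct rescuing, so I must secure that first. Stable wild-type Mff can become overphosphorylated at its AMPK site, serine 146, and leave IFN-β near knockout levels. I would then be dividing by almost nothing. Differences among deletions might also reflect phosphorylation and send me after the wrong bait.

I will therefore work transiently, using about 1.25 µg of DNA per well of a six-well plate, with equal empty vector in parental and knockout controls. After roughly 24 hours, I will transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), keep unstimulated partners, and harvest eight hours later.

Can I validate by expression and mitochondrial shape? I cannot, since phosphorylated Mff gives a band and drives fission. I need its phosphorylated-to-total ratio against parental cells, for every construct retaining the site. That also lets me check a mechanism for which evidence is still limited.

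If we later need stable lines, I will build on S146A, with wild-type, S146D and vector controls, accepting the loss of normal AMPK regulation.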